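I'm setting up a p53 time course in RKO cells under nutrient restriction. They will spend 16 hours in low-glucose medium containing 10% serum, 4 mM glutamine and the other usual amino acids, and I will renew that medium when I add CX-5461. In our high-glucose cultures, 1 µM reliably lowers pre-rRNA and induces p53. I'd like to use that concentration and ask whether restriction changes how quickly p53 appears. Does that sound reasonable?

Yes, go ahead with 1 µM. A dose taken from complete medium becomes unreliable when glutamine is scarce, because it can then leave both pre-rRNA and p53 unmoved, and something nearer 10 µM may be needed. Your cells have 4 mM glutamine, replenished at dosing, and withdrawing glucose alone does not produce that resistance. They also retain serum and amino acids, so they are far from total starvation.

Seed both glucose conditions at equal density and precondition as planned. Add drug or vehicle, then harvest at 0, 2, 4 and 8 hours. Blot for p53 with a loading control, and run your normal pre-rRNA assay on parallel wells. Express each treated sample relative to vehicle from the same medium and time, since glucose restriction may shift the baseline.

Repeat with independent cultures and compare the onset and height of the p53 curves. You have no reason to add a dose search or raise the concentration in advance. Extra CX-5461 would risk more topoisomerase II effects and make the timing harder to interpret.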